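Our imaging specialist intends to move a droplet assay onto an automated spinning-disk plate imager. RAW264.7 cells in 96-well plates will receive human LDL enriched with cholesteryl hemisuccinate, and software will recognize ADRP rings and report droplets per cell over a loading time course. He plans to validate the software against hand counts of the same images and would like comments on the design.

Agreement with hand counts would only show that the software finds rings. Hemisuccinate-loaded macrophages make ADRP rings even though their lipid likely sits chiefly in endolysosomes, so both counts could be too high. Since results are inconsistent across labs, he should check a pilot plate co-stained for ADRP, LAMP-2 and Bodipy, using one permeabilization that spares all three. The classifier to try first accepts only ADRP-positive, LAMP-2-negative objects, with its cutoff set to leave acetylated-LDL droplets negative. We recommend building the LAMP-2 channel into the assay before running the time course.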